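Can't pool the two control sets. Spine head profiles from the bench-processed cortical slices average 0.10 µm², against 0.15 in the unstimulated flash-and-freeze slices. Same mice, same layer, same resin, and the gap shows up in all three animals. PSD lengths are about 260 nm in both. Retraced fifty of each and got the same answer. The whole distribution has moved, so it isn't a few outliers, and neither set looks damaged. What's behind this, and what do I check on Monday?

My best bet is the preparation itself. In cortical slices, aldehyde immersion and conventional dehydration can shrink spine heads relative to freezing and freeze substitution, while PSDs keep their length, probably because their protein scaffold is more rigid. A third less area means about 18% less diameter. The alternative is mild swelling in the frozen slices, which needn't look like damage.

Heads don't shrink in every preparation, so on Monday check these:

1. Compare mitochondrial and dendritic diameters and extracellular space. Smaller profiles with collapsed space in the bench set would support shrinkage, though structures needn't shrink together. Also measure the fixative buffer's osmolality and correct it if it is well above 300 mOsm/kg.
2. Compare recovery time, ACSF, temperature, cryoprotectant and loading delay. Pale, enlarged dendrites in the frozen set would suggest swelling and call for matched solutions and faster loading.
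3. Match depth below the cut surface, since good freezing favours superficial tissue, and resample if the depths differ.
4. Confirm section thickness and profile selection rules. Matching PSD lengths already make a scale error unlikely.
5. Multiply the bench head areas by your ratio of 1.5 and overlay the distributions, using roughly 300 profiles per condition. One factor is adequate only if they overlap throughout and the mice agree.

If that doesn't settle it, split slices from one mouse between bench processing, live freezing, and fixation followed by freezing, which separates fixation from later processing. Meanwhile, compare each experimental group with its own identically prepared control. If you need a common scale and the overlay holds, multiply bench head diameters by 1.22 and volumes by about 1.8, assuming equal shrinkage in all directions. Leave PSDs unchanged, don't apply these factors to necks, and analyse with and without correction.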